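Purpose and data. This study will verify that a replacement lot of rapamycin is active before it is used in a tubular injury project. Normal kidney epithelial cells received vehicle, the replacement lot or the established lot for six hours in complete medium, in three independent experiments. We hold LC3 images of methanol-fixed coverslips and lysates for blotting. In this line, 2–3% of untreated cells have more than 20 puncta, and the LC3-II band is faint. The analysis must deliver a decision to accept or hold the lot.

We will use the conventional criterion and require LC3 to rise above vehicle. An analyst blinded to treatment will score at least 200 cells per condition and report the percentage with more than 20 puncta. LC3-II will be normalized to actin, and treated-to-vehicle ratios will be calculated within each experiment.

A required rise can mislead when cells already have high autophagic flux, as in tumour lines where a third or more of resting cells are punctate. An active inhibitor can then clear the existing autophagosomes faster than it replaces them, and the signal drops. Our cells are only 2–3% punctate at rest and carry little LC3-II, so they have no large standing pool to deplete. An increase is the appropriate expectation.

The replacement lot will be accepted if both LC3 measures increase within the range given by the established lot and phospho-S6 is lost relative to total S6. Otherwise it will be held for retesting. An experiment in which the established lot fails will be repeated. Acceptance will indicate activity at this dose, without establishing equal potency.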